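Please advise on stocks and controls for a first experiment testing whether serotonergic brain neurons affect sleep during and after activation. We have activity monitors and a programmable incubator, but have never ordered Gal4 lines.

I'd start with Trh-Gal4 crossed to UAS-dTrpA1, which activates most serotonergic neurons on warming. Both are available from the Bloomington Drosophila Stock Center, where Trh may be listed as Trhn. Order two independent Trh drivers, because their expression differs, plus UAS-mCD8::GFP to check the patterns. Trh drivers also label the ventral nerve cord, so get tsh-Gal80 to block expression there, ideally already combined with UAS-dTrpA1. Set up your account and any import permit early.

Cross UAS-dTrpA1 virgins, with and without tsh-Gal80, to driver males. For the essential controls, cross each parent to your w1118 stock, and include a driver-only control carrying Gal80. Sleep is sensitive to genetic background, so ideally backcross the transgenes into that stock for five or six generations, running a pilot meanwhile.

Raise flies at 21 to 22°C to keep the channel closed. Load about 32 males per genotype, aged three to five days, onto 5% sucrose and 2% agar in a 12:12 light cycle. After a day of settling, record two baseline days at 22°C, 24 hours at 29°C from lights-on, and two or three recovery days at 22°C. Mix genotypes across monitors, keep the incubator humid, and repeat with independent crosses.

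Score sleep as five minutes of inactivity, separating day and night. Heat alters sleep by itself, so the change from baseline must differ from both matching controls. Check waking activity and some video too, since serotonin can slow walking.

Before attributing an effect to the brain, confirm with GFP that Gal80 removes cord signal and spares the brain cells. Then test whether it changes the activation and recovery effects separately. The two may depend on different cells, so an apparent rebound could come from the cord even if brain neurons drive the initial change.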